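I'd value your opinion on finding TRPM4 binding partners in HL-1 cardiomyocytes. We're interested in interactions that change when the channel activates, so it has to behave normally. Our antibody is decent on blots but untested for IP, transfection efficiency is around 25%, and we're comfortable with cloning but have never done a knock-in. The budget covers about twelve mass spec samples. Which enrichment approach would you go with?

I'd use TurboID proximity labeling, which captures transient neighbors before detergent disrupts them. Make a stable, inducible lentiviral pool expressing tagged TRPM4 near endogenous levels, avoiding both poor transfection and a knock-in.

Try both termini with a flexible linker. Compare calcium sensitivity and currents with untagged TRPM4 in cells lacking the channel, then confirm localization in HL-1.

Run resting and activated TRPM4, plus membrane-targeted TurboID under both conditions, in triplicate. The stimulated control matters because calcium itself moves proteins to membranes. Pilot 50 to 500 µM biotin for 10 minutes by streptavidin blot, checking background from the medium.

Test your antibody for IP meanwhile, since proximity hits need validation. If both fusions alter gating, use endogenous IP with mild crosslinking and IgG controls, provided it pulls down well.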